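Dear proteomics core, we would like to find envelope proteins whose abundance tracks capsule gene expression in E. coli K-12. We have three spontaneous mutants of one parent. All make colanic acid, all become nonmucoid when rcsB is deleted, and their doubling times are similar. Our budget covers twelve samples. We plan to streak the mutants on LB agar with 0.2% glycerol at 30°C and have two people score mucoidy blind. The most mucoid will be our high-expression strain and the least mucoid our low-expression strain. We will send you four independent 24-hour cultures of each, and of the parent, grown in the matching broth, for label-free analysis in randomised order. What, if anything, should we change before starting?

Your comparison depends on the slimiest strain on agar also expressing its capsule genes most strongly in broth, so consider what each measurement accumulates. Capsule transcripts last minutes. Stable envelope proteins mostly reflect the last two or three doublings, which supply three quarters or more of the biomass. Colony slime builds up over a day or longer and swells with water to many times its dry mass.

Its amount also depends on sugar precursors and export. Your glycerol supplies only two grams per litre, alongside the carbon in LB, so strongly activated mutants could reach similar limits on polymer production despite severalfold differences in transcription. Blind scoring makes the ranking reproducible, but cannot recover that difference.

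The move to broth adds another risk. Spontaneous mutations can activate this system through envelope damage, altered signalling or stabilised RcsA, and these need not respond equally to a surface. Losing mucoidy without rcsB shows a shared requirement, but does not establish equal responses. Your high and low strains could converge or swap places in the flask.

Other concerns look smaller. Similar doubling times limit growth-rate confounding. A rare nonmucoid suppressor with a ten percent advantage would only double its share over ten generations, so takeover is unlikely. Four independent cultures in randomised order should reveal many twofold protein changes, and the parent provides a useful baseline.

We would change how you choose the two strains. Before spending the twelve samples, measure a capsule transcript such as wza by quantitative RT-PCR in all three mutants and the parent, using the intended broth at 30°C. Sample as growth slows, when the harvested proteins are being made, and again at 24 hours, then choose the consistently highest and lowest mutants. We are fairly confident this is worth a few days, although your visual ranking may prove right. Proteins following that order will be candidates, since each mutation can have effects beyond capsule expression.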